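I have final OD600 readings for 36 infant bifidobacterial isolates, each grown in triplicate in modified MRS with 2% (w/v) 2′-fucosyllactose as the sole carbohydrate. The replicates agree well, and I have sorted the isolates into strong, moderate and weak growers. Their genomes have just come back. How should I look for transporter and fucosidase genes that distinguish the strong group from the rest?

Check the growth labels before searching the genomes. Final biomass can peak and then fall as 2′-fucosyllactose increases, so 2% may understate an isolate's best yield by nearly half, however well the replicates agree. Your weak group could contain good utilizers, blurring any gene association.

1. Grow a known utilizer, several strong isolates and every moderate or weak isolate on 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%. Keep inoculum and medium strength fixed, and include lactose and no-sugar controls.
2. Follow biological triplicates for about 72 hours, since growth can resume after a plateau.
3. Plot blank-corrected final OD against concentration, and confirm each peak independently.
4. Calculate each shortfall as 1 − (OD at 2% / peak OD), and record any category changes.
5. Rescreen the collection near the peak and at a second concentration, because optima may differ. Then compare gene content using the revised grades, allowing for relatedness.

Evidence for this decline is narrow, and your curves will show whether it applies. Do not simply double the old readings.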